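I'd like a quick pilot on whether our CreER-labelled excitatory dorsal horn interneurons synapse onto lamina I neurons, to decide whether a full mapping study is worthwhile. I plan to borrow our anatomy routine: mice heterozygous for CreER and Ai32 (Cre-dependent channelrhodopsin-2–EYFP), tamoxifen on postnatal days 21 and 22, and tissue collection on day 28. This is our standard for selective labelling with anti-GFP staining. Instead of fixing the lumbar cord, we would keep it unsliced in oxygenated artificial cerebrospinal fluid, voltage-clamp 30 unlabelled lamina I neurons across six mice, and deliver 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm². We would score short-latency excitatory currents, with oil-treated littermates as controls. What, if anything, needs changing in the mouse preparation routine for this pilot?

The routine was built to make cells detectable by anti-GFP staining, which amplifies even small amounts of protein. The pilot requires enough channelrhodopsin in the membrane to make those cells fire and release transmitter.

The genotype and tamoxifen dates determine which cells recombine, so selectivity should carry over, and oil-treated littermates address tamoxifen-independent expression. An unsliced cord preserves connections, lamina I is accessible near its surface, and ten seconds between pulses should limit desensitisation and synaptic depression.

The collection date is harder to justify. Day 28 leaves only six or seven days for recombination, transcription, and accumulation of channel in somata and axons from a single Ai32 allele. Each channel passes little current, and expression is expected to keep building over weeks. Meanwhile, 1.3 mW/mm² is only around the half-activation level for channelrhodopsin-2, before scattering by overlying tissue. Cells could therefore stain convincingly yet remain below spike threshold.

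Nothing in the design would expose that failure. Oil-treated controls would be silent either way, and all 30 recordings would share the same weakness, so a real connection could be abandoned as absent.

Brighter light might help, but cannot fully compensate for too few channels. Earlier tamoxifen would buy time, but could label a different developmental population. Later collection makes patching harder as myelination advances, yet preserves the population of interest, making it the better trade.

Keep the genotype and tamoxifen on days 21 and 22, but delay recording by about three weeks, to around day 50, for both groups. Since that interval is an estimate, confirm in the first cords, using cell-attached recordings from EYFP-positive neurons, that the planned pulses reliably evoke spikes before counting silent lamina I neurons as unconnected.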